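Can a control be trusted if it receives the same probe as everything else? Mice strongly expressing a slow calcium indicator in the dentate gyrus develop more excitable neurons, possibly through calcium buffering. Every imaged group carries that change, which could even be mistaken for learning.

In yeast, a tagged fragment of the prion protein Sup35 is added to track aggregates. Given to both mutant and normal strains, it can abolish their difference in aggregate size, perhaps by recruiting chaperones. In each case, the means of observation helps to determine the result.

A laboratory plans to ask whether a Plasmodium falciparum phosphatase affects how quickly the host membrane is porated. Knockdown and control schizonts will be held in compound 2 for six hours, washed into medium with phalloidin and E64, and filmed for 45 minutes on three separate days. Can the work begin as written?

No group escapes a reagent that acts on the pathway being measured. Equal exposure cancels a bias only if both groups respond equally, and a genetic change may alter that response.

Here E64 could reset the baseline, as the indicator does, and conceal the phenotype, as the fragment does. The phosphatase might be dismissed wrongly, particularly if it acts through E64's target.

The plan needs changing, because E64 can approximately double the time to vacuole rupture and poration, by an unknown route. Measure both lines without it, from washout. If poration is too brief to resolve, report host rupture as its upper bound. Since reports of the delay conflict, and masking is only thinly supported, add a separate E64 arm each day and compare the knockdown's effect between arms.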